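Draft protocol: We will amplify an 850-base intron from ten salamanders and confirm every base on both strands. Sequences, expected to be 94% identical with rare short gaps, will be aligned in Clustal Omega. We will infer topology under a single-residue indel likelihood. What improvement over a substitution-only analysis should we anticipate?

Comments: Miscalled bases are an obvious worry among close relatives, but confirming both strands covers that. Less visible is the reliance on software-assigned matches as if they were observations. A model unable to doubt a match must invent an explanation for each wrong one. Any columns that Clustal Omega merges will thus acquire false histories, probably shrinking your improvement and possibly misplacing a salamander.

With ClustalW, even 94% identity can leave indel modelling slightly worse for topology than gaps as missing, although still better on branch score. For your aligner this is only a suspicion, so promise no gain before testing:

1. Simulate similar families, strip their gaps, and realign with your settings.
2. Match identity and gap content to your data after realignment.
3. Measure both methods' topological success on true and realigned versions.
4. Compute 100 × (indel − missing) / max(indel, missing), bootstrapping over simulated trees.
5. Treat gaps as missing unless the realigned result favours modelling indels.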